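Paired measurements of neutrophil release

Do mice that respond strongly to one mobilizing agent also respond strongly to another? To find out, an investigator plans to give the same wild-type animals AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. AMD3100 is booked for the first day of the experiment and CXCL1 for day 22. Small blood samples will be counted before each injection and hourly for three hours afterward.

Seeing these two agents assigned to the same mouse should prompt a look at the timing. At these doses, injecting them at once can be rapidly fatal, even to normal animals. When their joint effect is wanted, the tolerated schedule is AMD3100 first and CXCL1 20 minutes afterward. The responses then roughly add, reaching some 10 to 14 times baseline. The warning rests on little evidence and laboratories disagree, so a small, continuously observed pilot is the way to check a combined schedule locally.

In this design, three weeks separate the injections. AMD3100 is cleared over hours, and both the drug and its acute effect will be long gone when CXCL1 is given. These are two ordinary single-agent challenges, and they can go ahead unchanged.

Find each animal's peak absolute count in each session and divide it by that day's baseline. Plot the CXCL1 response against the AMD3100 response, with one point per mouse, and estimate their correlation. Repeat the plot with absolute counts, because a mouse with consistently low resting counts can look like a strong responder to both.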